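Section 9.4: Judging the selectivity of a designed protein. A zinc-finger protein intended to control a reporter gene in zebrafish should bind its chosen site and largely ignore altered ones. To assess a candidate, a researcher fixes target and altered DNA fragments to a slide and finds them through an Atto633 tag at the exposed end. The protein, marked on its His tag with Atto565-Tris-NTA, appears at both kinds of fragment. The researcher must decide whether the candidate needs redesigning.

A quick verdict of poor selectivity could blame the zinc fingers for the behavior of two labels. Atto633 on DNA can reportedly capture Atto565-Tris-NTA, imitating binding at every kind of template. When a fraction p binds genuinely and a fraction a independently acquires false signals, the apparent fraction is p + (1 − p)a. The weaker site gains the most. Measurements on bare surface miss this contribution, and bleaching merely converts the dye into another attached substance.

The sound approach treats the dye as a temporary marker, to be severed once positions are known. A restriction site, for example NdeI, is placed about six bases from the 5′ end of the dye-bearing primer, and the second primer carries biotin. Cleavage then frees a labeled stub of approximately ten nucleotides. Target and altered templates are both checked for a single cut that leaves the complete binding region and its flanks tethered.

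The two templates share one field, identified by their order of loading, and are mapped alongside fiducial beads with as little light as possible. Enzyme is then applied in the dark without disturbing the stage. Its amount and incubation time come from a preliminary run in which spot loss is followed to a plateau against an enzyme-free control. Removal can reach about 95%.

After the digest and released stubs are washed away, a fresh image serves to correct drift and disqualify molecules that still fluoresce. Recording begins, and only then is protein introduced. Events are assigned to the original positions within a radius derived from measured offsets, roughly 40 nm on a precisely registered instrument.

Two controls complete the work. Staining a spare chamber establishes that digested DNA stays anchored. Exposing cut and uncut altered templates to labeled protein and to free label reveals whether digestion is needed at all. This matters because the interaction rests on a qualitative observation of one dye pair on polystyrene, with its strength and persistence after bleaching unknown. A candidate that still binds both dye-free templates equally may truly be unselective.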